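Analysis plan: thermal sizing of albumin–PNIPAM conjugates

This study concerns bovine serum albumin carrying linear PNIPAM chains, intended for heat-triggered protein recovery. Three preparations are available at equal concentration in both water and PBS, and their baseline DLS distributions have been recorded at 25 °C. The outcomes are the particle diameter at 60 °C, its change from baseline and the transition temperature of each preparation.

Hot diameters will come from uninterrupted 25-to-60 °C jumps at one measured rate of at least 10 °C/min. Uncrosslinked PNIPAM gives larger particles when warmed slowly, a difference expected to outlast long holds in water, so incremental scans could mask any reduction. Separate scans in 1 °C increments will establish only the transition temperature.

Readings will begin 30 seconds after reaching 60 °C, because aggregates can grow for hours in PBS. Water samples will serve as controls. Each diameter and percentage change will be reported with rate, medium and time since heating.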